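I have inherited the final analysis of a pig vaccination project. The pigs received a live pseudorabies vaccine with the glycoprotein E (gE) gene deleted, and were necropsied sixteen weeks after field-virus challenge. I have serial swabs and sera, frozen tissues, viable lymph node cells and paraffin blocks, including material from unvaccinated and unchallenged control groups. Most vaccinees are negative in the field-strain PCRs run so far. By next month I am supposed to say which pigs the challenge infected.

My difficulty is that a pig which contained an infection months ago could look just like one that was never infected. I need a lasting trace that only field virus could leave, and gE is the candidate. Testing for it in the PCR-negative pigs is the heart of this job.

First I will confirm the deletion's boundaries and that it is still present in the vaccine virus. Any epitope the vaccine expresses is useless to me.

Next I will finish strain-specific PCR on swabs and tissues, including trigeminal ganglia, and compare antibodies before and after challenge, including routine gE serology. A boost supports infection, but a flat titre cannot exclude it.

Then I will stimulate node cells with challenge-only gE 15-mers, overlapping by 11 residues, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor. I will stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2. For each cytokine combination, I will subtract the medium-only percentage from the stimulated percentage. My cutoff starts at 0.01% and goes up if events are few or vaccinated, unchallenged pigs exceed it.

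I will also stain tonsil and spleen for gE, scoring coded slides against uninfected, vaccine-only and challenge-only tissue. Every pig gets the T cell assay regardless, because memory may remain after protein disappears.

Confirmed field-virus shedding will count as overt infection. Pigs with only reproducible gE responses, staining or trace DNA get their own category, probable controlled or cleared infection, and I will trust it more where assays agree. Valid negatives throughout, without an antibody boost, mean no evidence of infection. Otherwise negative pigs with gaps or borderline values stay indeterminate.

I am borrowing from thin evidence in SIV, so my controls must show that these conditions work in pigs. I cannot claim ongoing replication from a trace, or sterilising immunity from its absence.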